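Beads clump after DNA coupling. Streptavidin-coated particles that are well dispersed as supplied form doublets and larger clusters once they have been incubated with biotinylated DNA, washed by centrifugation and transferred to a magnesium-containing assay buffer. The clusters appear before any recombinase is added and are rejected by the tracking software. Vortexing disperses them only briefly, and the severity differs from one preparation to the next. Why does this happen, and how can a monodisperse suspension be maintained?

The likeliest cause is magnesium screening and bridging the charges on DNA-coated beads, made worse by packing them into a pellet. Differences in DNA coverage and pellet handling would explain the variation between preparations. The other main candidate is DNA linking two beads, which happens if it carries more than one biotin or has self-complementary stretches.

To tell them apart, inspect an aliquot after coupling, after washing and after adding magnesium, alongside beads without DNA. Clusters that disperse in excess EDTA implicate magnesium, including base pairing that it stabilizes. Those appearing after the spin implicate pelleting, while those present before washing that disperse with DNase indicate DNA bridges.

For the next preparation, use singly biotinylated DNA and add the beads to it while mixing. After coupling, block spare sites with about 10 µM free biotin, unless you need them later. Wash without magnesium in buffer containing 0.05% Tween 20 and 0.5 mg/mL BSA, using the gentlest spin that recovers the beads. Store them dilute in that buffer at 4 °C, and add the lowest workable magnesium concentration just before use.

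Bath sonication for 10 to 30 seconds before adding recombinase works better than vortexing, though it can shear long DNA. If clusters persist, lower the DNA loading and wash by dialysis or magnet, as your beads allow.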